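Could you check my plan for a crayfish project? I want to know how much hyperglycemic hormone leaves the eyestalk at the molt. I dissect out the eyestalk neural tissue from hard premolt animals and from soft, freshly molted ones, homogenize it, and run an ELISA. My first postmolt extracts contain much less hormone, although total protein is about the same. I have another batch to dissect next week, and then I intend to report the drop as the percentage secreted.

Before homogenizing anything, confirm that each sample has an intact sinus gland. This tiny structure holds most of the hormone, so tearing it away from soft postmolt tissue would resemble massive secretion. Total protein comes from the whole sample and would barely change. A recovery control must sit where the hormone sits.

Exclude incomplete samples on anatomy alone, report exclusions by stage, and calculate 1 − (postmolt content / premolt content) from intact samples only. For your earlier, unchecked extracts, give the amounts recovered, mention possible tissue loss, and quote no percentage.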